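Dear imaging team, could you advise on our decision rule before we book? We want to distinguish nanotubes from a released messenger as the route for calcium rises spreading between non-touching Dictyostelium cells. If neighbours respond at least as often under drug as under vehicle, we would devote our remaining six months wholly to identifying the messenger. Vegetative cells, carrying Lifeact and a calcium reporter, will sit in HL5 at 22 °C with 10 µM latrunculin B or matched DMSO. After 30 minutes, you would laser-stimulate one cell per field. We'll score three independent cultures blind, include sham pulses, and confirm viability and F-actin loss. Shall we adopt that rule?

Ten micromolar latrunculin B for 30 minutes should strip most F-actin, and your Lifeact check will show whether it has. Blind scoring and sham pulses cover observer bias and spontaneous rises, while the viability check covers gross toxicity. What concerns me is the step from losing actin to losing connections.

Actin filaments turn over in seconds to minutes, but a membrane tube anchored at both ends has no comparable reason to disappear. Holding one takes only around ten piconewtons, which a few adhesion bonds can bear. Removing actin can stop new protrusions while leaving existing tubes open. It also stops the crawling, normally several micrometres per minute, that would stretch and break them. As cells round up, they may even leave fresh membrane strands across former contacts. The drug could therefore preserve or increase connections, producing exactly the equal or higher response rate that you would credit to a messenger.

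Your present imaging could miss this. A tube 100 nm wide contains about a ten-thousandth of the cytoplasmic depth-times-width of a 10 µm cell, so its calcium reporter signal would be very faint, especially against autofluorescent HL5. Without F-actin, it would have no distinct Lifeact signal either. Vanishing tubes and surviving, actin-free tubes could look identical.

Timing is unlikely to rescue the interpretation. A small messenger diffuses across a 10 to 20 µm gap in about a second or less, and cellular response delays could easily conceal the difference between that and a signal relayed along a tube.

Please don't adopt the rule as written. Add a bright, spectrally separate membrane label and take z-stacks of the scored pairs in both arms, using visible tubes in the vehicle arm to establish that you can detect them. If neighbours without any connection still respond above the sham rate, at about the vehicle frequency, commit to the messenger search. If responses follow surviving tubes, pursue the tubes. If nearly all pairs remain connected, or you cannot resolve tubes at all, the drug result should not decide your six months.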